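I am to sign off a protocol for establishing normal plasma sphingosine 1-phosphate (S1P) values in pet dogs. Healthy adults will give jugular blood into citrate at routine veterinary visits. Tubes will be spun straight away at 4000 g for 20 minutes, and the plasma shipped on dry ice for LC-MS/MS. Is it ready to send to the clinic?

I notice that the separation is both long and forceful, with nothing to show that it needs to be. When a step is driven well past what its task requires, something else often gives way. I remember that inducing bacteria strongly to make smURFP leaves most of this fluorescent protein without its pigment, probably because production outstrips the pigment supply.

Here the drive is centrifugal, and the task is getting rid of platelets that could contribute S1P. What might give way is the red cells, which hold S1P and deform in a tight pellet. If they release it, our normal values will sit too high.

In human citrate plasma, 20 minutes at 2000 g or more can raise S1P slightly above the level after a moderate spin. The red-cell explanation is unproven and laboratories get differing results, so for dogs I have only a suspicion.

Before signing, I will have several dogs' samples divided between the proposed spin and 1500 g for 10 minutes, with platelet counts and S1P measured on each half. If the moderate spin clears platelets and reads no higher, we will adopt it. If it leaves many, I will add 15,000 g for 10 minutes on the separated plasma before freezing, and repeat the comparison.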